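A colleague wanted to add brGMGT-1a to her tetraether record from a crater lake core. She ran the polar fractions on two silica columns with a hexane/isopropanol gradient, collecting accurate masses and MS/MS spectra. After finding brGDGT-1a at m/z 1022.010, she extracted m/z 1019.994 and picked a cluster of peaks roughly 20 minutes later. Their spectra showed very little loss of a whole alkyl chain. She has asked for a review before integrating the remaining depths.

Her assignment is sound, and she should carry on. The retention of this compound causes trouble when a method moves to a reversed-phase C18 column. There, brGMGT-1a can emerge within a minute after brGDGT-1a, so anyone who expects it several minutes early, by analogy with bridged isoprenoid lipids, will miss it.

She used silica with hexane/isopropanol, which is a normal-phase separation. In that mode, bridged branched tetraethers ordinarily follow their unbridged equivalents by about 20 minutes, exactly where she looked. There is no reason to move her window.

She has also made the check that retention and mass cannot replace. The singly cyclised brGDGT-1b has the same formula as her target, but it readily loses a whole alkyl chain on fragmentation. A bridge suppresses that loss, in agreement with her spectra.

She can integrate the confirmed peaks with consistent boundaries throughout the core and divide by the internal standard area as usual. The results will show changes with depth, although true ratios between compounds would require response factors.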